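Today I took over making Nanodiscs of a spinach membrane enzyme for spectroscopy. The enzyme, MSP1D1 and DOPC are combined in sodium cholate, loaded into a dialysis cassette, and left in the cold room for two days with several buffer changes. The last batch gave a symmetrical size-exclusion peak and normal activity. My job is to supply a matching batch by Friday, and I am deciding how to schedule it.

Does this assembly need warmth? It would if I were removing detergent with methyl-β-cyclodextrin, where cold conditions give fewer, more varied discs despite fluid DOPC, and a short spell at 30 °C is preferable. The likely cause there is very fast detergent capture. Here, cholate leaves through a dialysis membrane over many hours, giving the lipids time to rearrange. I therefore have no reason to heat the enzyme. I will start on Tuesday, dialyse cold with the usual buffer changes, and check the peak and activity against the previous batch.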